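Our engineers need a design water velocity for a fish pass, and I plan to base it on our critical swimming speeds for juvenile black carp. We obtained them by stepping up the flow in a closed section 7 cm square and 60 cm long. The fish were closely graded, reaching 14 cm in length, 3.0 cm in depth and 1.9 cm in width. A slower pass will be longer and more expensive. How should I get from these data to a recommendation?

The usual route is to accept blockage below 10%, correct the speeds and pass them on, but that could leave you paying for a needlessly slow pass. Your fish's cross-section is π × 3.0 × 1.9 / 4 = 4.5 cm², about 9% of the section. Such confinement can depress critical speed by a fifth or more, probably through faster local flow and altered swimming.

The standard multiplier is 1 + 0.4(L/T)b^1.5, with L the body length, T the maximum thickness and b the fractional blockage. It adds only several percent here, leaving most of the gap.

Remeasure before committing to a velocity. Design work calls for b near 0.02, so use a side of √(4.5/0.02) = 15 cm. Your 60 cm length can stay, as it exceeds four body lengths. Calibrate the new section, test fish of the same size with unchanged increments and fatigue criteria, and give the engineers a velocity based on those results, allowing for weaker swimmers.

Do not simply scale up the old values. The size of the bias is known only for young grass carp, and remeasuring will show whether your species behaves alike.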